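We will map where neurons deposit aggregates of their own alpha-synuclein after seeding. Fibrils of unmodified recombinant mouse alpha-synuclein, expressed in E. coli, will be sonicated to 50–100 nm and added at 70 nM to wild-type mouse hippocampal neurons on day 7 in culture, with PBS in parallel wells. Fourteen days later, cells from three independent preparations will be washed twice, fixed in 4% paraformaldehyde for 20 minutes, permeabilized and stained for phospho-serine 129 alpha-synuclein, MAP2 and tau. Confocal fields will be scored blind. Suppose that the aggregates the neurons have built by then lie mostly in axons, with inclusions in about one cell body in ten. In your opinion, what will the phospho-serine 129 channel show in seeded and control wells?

Seeded wells should show bright phospho-serine 129 puncta and threads, mostly along tau-positive axons, with fewer in MAP2-positive dendrites and skein-like or compact inclusions in about one cell body in ten. PBS wells should show only faint, diffuse staining, without threads or inclusions.

The antibody gives this map because alpha-synuclein assembled into aggregates inside neurons becomes heavily phosphorylated at serine 129, whereas only a small fraction of the normal soluble protein is.

Could the added fibrils be contributing to the signal? To distort the map, they would have to carry the phosphate and persist in quantity. Protein made in E. coli lacks this modification, so fibrils stuck to cells or coverslips are essentially invisible to a phospho-specific antibody. Most internalized seeds enter endosomes and lysosomes, away from cytosolic kinases, and are trimmed or degraded over days. The few that escape are tiny beside the micrometres-long structures built from neuronal protein over two weeks. The staining can therefore be read as the location of the neurons' own aggregates.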